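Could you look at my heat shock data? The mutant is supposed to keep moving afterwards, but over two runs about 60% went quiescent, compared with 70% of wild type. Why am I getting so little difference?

My best guess from the percentages alone is that the shock is too harsh, leaving even sleep-defective worms immobile. With only two runs, 60% and 70% may not differ at all. I'd check these in order:

1. The worms may be stunned or injured. Prod the still ones: sleepers move off promptly, while injured animals respond poorly. Try 33, 35 and 37°C for 30 minutes, submerging sealed plates of equal agar volume in a water bath.
2. You may be scoring at the wrong time. Stillness during and just after heating depends less on the sleep pathway, so score every 15 minutes for an hour, then half-hourly for two more.
3. Your scoring may hide the phenotype. Some mutants stop pumping but keep moving, or move only their heads. Score these separately and blind, and check unshocked mutants for sluggishness.
4. The strain may be wrong. Genotype it, and thaw a fresh stock if in doubt.

Next time, use about 30 well-fed, day one adults per group on three separate days, and include ceh-17 mutants as a known sleepless control. If they also stop, suspect the shock or scoring. If they keep moving while your verified mutant stops, its defect is probably weak under these conditions, so match the original protocol exactly or try UV as the stressor.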